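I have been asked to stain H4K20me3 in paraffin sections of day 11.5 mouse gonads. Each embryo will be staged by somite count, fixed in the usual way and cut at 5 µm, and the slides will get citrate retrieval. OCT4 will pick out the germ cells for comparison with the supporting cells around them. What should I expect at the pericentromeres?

Uneven development within litters is the obvious worry, but the somite counts cover that.

I am less comfortable reading a contrast between cell types as a contrast in amount. Detectability after processing can also vary by cell type, and then healthy staining next door tells me nothing about a blank nucleus.

So I may see bright supporting cells and almost no germ cell signal, even with citrate. I would be tempted to write "erased", when the mark at this stage is clearly reduced but still there. Epitope availability may be the reason, though that is unproven.

The known fix is extra fixation, and retrieval alone won't do. I'll request some tissue as cryosections, wash them, and post-fix for 30 minutes at 37 °C in 4% paraformaldehyde before blocking. Those should show weaker but real germ cell staining. I'll also reserve fresh gonads for nuclear spreads, and report only a reduction that appears in both.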